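How can you make something disappear without removing it? Put worms on agar containing both a superoxide dye and the sulfide donor GYY4137, and you'll see almost no fluorescence. You might announce that superoxide is gone, when probably the donor has put the dye out of action. Nobody knows the chemistry.

Or give senescent cells a day of bafilomycin, which inhibits lysosomes. A week later their usual stain is nearly absent, though other signs of senescence persist. The staining enzyme is probably still impaired. Both times, the treatment appears to have damaged our means of seeing.

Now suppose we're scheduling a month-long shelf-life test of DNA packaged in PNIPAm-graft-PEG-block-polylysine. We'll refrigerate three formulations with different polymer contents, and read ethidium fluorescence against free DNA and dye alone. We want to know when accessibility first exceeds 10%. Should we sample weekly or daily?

Our treatment is the polymer, our means of seeing is ethidium, and what could disappear is exposed DNA. These copolymers can quench the dye by something like 25% with no DNA around, though the evidence for that size is thin. An apparent zero might already be near our limit, and we'd assign too long a shelf life however often we sampled.

So store DNA-free polymer at all three concentrations beside the formulations. At each session, add dye and subtract each blank from its own sample, then divide by free DNA minus dye alone. Begin weekly, and switch to daily readings as that corrected value approaches 10%.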